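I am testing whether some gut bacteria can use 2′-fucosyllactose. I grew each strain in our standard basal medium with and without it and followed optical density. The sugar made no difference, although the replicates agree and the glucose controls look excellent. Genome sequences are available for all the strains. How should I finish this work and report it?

Report them as undetermined for now. Clostridia that look negative in Reinforced Clostridial Medium can consume this sugar in yeast-Casitone medium, and glucose controls give no warning. Evidence is limited to one species, so test yours directly.

First inspect the genomes. A GH95 fucosidase suggests a medium problem mainly if it is predicted to be secreted or comes with a fucosyllactose transporter, so check both. Then compare two media, including yeast-Casitone, with separate no-sugar controls, and measure substrate disappearance regardless of growth. Loss accompanied by extra growth or fermentation in either demonstrates use.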